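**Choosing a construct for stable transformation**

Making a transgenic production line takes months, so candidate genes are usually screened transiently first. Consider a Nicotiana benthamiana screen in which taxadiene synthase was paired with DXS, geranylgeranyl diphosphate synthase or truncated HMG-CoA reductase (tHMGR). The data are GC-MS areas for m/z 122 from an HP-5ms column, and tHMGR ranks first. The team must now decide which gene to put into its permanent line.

Express tHMGR without the synthase before committing to it. In this plant, it elevates a native compound that almost coelutes with taxadiene and shares m/z 272, 257, 122 and 107, so first place may reflect no additional product. Collect full scans and look for that compound's extra ions, 218, 203, 175 and 147, in the control and on the candidate peak's leading edge. If they appear, change the oven program or column to separate the pair. Then rank the genes using only the resolved, synthase-dependent peak whose spectrum matches taxadiene.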